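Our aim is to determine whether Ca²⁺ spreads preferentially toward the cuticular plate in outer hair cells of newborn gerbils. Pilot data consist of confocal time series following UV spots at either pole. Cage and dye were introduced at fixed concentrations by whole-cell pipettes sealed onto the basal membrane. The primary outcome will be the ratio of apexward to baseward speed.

Every baseward signal in the pilot runs toward a pipette full of fresh chelator. This probable, though unproven, sink can slow spread and produce a spurious ratio near two, outweighing the value of fixed concentrations.

The primary analysis will therefore use only new recordings from unpatched cells incubated with NP-EGTA AM and Fluo-4 AM (20 µM each, 40 minutes, 37°C). We will flash either pole, estimate speed by regressing distance on half-rise time, and form ratios within loading batches from similarly sized responses. Asymmetry confined to patched cells will not count as directional spread.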